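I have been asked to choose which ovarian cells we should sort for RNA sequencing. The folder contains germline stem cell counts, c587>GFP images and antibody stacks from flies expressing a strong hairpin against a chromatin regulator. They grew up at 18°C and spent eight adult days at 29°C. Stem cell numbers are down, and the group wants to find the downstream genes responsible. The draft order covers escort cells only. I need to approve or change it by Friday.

These images arise from two separate outputs of Gal4. GFP has to accumulate until I can see it, whereas a little hairpin may be enough to remove a protein. Larval c587 activity could also leave a lasting deficit. I should therefore expect depleted cap cells, besides escort and early follicle cells, despite the cool upbringing. If I sort by the green pattern, I might discard the cells responsible.

So the antibody stacks come first. I'll confirm that they match the phenotyping schedule, find cap cells anatomically, and divide their background-subtracted signal by that of control cap cells. Then I'll do likewise for the other populations. Germ cells, if they express the regulator, will be my staining reference. I need this measurement because the precedent is limited, and a stable protein might persist.

If cap cells are depleted, the stem cell loss could start there, in escort cells, or in both. I'll hold the order until we either include cap cells or locate the requirement with a narrower driver, itself checked by staining.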